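An inhibitor reveals its target's contribution only if nothing else it touches affects the measurement. Aminooxyacetate, for instance, is meant to cut bacterial production of hydrogen sulfide, but can raise the amount released, probably by also disabling similar enzymes that use sulfide up. The assay reports just the net change, with no indication of how many processes moved.

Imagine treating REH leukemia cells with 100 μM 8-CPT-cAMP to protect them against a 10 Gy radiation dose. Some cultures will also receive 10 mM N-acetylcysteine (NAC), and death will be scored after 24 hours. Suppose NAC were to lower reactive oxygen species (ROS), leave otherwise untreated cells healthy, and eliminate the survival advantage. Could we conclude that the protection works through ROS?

The argument rests on a single compound and a net outcome. NAC is the counterpart of the sulfide inhibitor, and survival is a balance, as gas release is. Showing that ROS fall establishes that the intended action happened, while leaving any others unexamined.

The bacterial example cannot tell us what those others are. That takes a particular fact about this leukemia: NAC combined with 8-CPT-cAMP causes extensive apoptosis in cells that were never irradiated. Ascorbate scavenges without doing so, which suggests that ROS removal is not the cause. The imagined result could thus appear even if protection had nothing to do with ROS.

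To get an answer, give 100 μM ascorbate an hour ahead of the analog. Include vehicle, each agent and their combination, both irradiated and unirradiated, and let the unirradiated combination decide whether the treatment is toxic. Measure ROS two hours after irradiation. With a harmless combination and reduced ROS, persistent protection argues against dependence. Diminished protection supports it, pending confirmation with a second compatible scavenger.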